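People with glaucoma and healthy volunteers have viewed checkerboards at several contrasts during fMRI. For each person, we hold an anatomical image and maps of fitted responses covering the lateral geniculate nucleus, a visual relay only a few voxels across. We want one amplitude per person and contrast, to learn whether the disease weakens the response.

An outline determines which voxels can become peaks. Therefore, measured group difference = true difference + patients' outline bias − controls' outline bias. Those biases need not cancel.

Measuring each person twice and subtracting removes the true response. So calculate blind hand-traced minus template amplitude under one selection rule, and compare that quantity between groups. Separately, within each outline, switch the top 10% of voxels from per-contrast selection to one F-selected set.

Claim weakening only if its direction and rough size survive both outlines. Thin evidence from auditory imaging suggests that outlines matter most.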